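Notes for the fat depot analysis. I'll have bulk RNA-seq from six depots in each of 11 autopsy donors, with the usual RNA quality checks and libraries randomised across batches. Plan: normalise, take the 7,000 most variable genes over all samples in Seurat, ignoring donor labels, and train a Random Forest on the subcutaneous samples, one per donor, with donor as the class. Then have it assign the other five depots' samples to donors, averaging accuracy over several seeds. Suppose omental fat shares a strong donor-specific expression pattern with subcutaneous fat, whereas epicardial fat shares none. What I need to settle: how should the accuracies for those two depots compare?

A Random Forest builds many trees from resampled training data and random subsets of genes, then assigns each new sample by vote. Here it will learn expression thresholds that separate the 11 subcutaneous samples. Those thresholds will identify donors in another depot only if the same differences between people recur there.

With 7,000 genes and one sample per class, the forest will fit the training set almost perfectly, partly through noise. Could that produce a falsely good score? The accuracy comes from other depots' samples, which are never used to fit the trees, and a chance pattern in subcutaneous fat has no reason to point to the same donor elsewhere. Gene selection uses all samples but no donor labels, and randomisation keeps library batch from tracking donor. Overfitting would therefore tend to lower the test accuracy.

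**Omental accuracy should be clearly higher, with epicardial accuracy near chance, which is 1 in 11, or about 9%.** Omental assignment need not be perfect, because depot differences will shift some genes across the learned thresholds. Epicardial samples may scatter among donors or pile onto one or two, giving about one correct call either way.

Each depot has only 11 test samples, so one call is worth about nine percentage points, and two or even three correct epicardial calls could be luck. Averaging over seeds will steady the forest's own randomness, and the omental advantage should persist across them.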